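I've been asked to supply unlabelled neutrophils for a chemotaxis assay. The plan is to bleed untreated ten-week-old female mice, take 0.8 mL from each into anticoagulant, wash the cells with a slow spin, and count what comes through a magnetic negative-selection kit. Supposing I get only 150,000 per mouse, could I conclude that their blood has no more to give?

I'd be judging the blood by a count taken after part of it had gone in the bin. Whenever a separation treats some members of a population differently, the total comes out short, and the survivors give no hint of what is missing.

That happens in flies lacking parkin, a protein that helps clear damaged mitochondria. Enriching their mitochondria by centrifugation hides most of a damage signal, probably because the affected organelles end up in discarded fractions.

What might set some of my cells apart? Mouse neutrophils often carry bound platelets, and my slow spin removes only free ones. Those aggregates lower recovery, probably by leaving with the unwanted cells on the magnet. I could be blaming the mice for a loss at my own bench.

So I can't draw that conclusion without counting neutrophils before selection. To recover more, I'll pilot depleting platelets in the donors, which may double or triple yield, though the evidence is thin. With ethics approval, I'll give about 2 µg/g anti-GPIbα intravenously the day before bleeding, alongside isotype controls, and confirm by CD41 staining that platelets fall by over 90%. I'll adopt it if the recovered fraction rises and CD62L and CD11b show no activation.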